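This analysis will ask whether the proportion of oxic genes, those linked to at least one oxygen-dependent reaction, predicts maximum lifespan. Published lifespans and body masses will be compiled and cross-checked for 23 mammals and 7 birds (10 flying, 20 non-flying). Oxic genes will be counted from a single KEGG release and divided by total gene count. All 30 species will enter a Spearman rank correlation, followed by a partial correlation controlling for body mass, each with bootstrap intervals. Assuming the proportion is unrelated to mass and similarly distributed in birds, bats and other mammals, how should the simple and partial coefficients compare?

My first thought is that birds and bats live unusually long for their size, so pooling them with other mammals might manufacture a correlation. For that to happen, though, fliers would also have to differ in oxic gene proportion, and the stated assumption is that they do not. Flight then adds scatter to lifespan, weakening both coefficients, without creating a systematic association.

With no reagents involved, I look at what the routine data handling does. A single KEGG release keeps the definition of an oxic gene constant, but dividing by total gene count also brings in annotation differences. If the oxic set is fairly conserved, much of the variation could come from the denominator. To create a false trend, annotation depth would have to track lifespan, and nothing here suggests that it does. Plotting both counts separately would check this, and the comparison between coefficients holds either way.

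Then I consider what adjusting for mass does besides removing confounding. There is no confounding by mass to remove here, but mass still explains some lifespan variation. With the proportion uncorrelated with mass, the partial coefficient equals the simple coefficient divided by √(1 − r²), where r is the rank correlation between mass and lifespan. Small, long-lived fliers will tend to lower r. For a rough range of 0.4 to 0.7, the multiplier is about 1.1 to 1.4.

I therefore expect the two coefficients to have the same sign and broadly similar size, with the partial modestly further from zero. A simple coefficient of 0.40 would become roughly 0.44 to 0.56, and if there is no association, both should be near zero. With 30 species, their intervals will probably overlap heavily, and a chance correlation with mass could obscure the increase. Under these assumptions, the association should survive adjustment, and pooling fliers with non-fliers does not change that.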